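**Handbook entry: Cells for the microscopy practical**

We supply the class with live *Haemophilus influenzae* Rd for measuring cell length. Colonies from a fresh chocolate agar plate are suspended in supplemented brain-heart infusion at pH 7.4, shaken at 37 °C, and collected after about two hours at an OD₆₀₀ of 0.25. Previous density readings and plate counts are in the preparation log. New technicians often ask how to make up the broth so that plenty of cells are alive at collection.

Starting pH deserves attention when this organism is left overnight, because it acidifies the medium as it grows. For an 18-hour harvest, broth begun at pH 9.0 can give about fourfold more survivors than near-neutral broth. Our cells are collected in early exponential growth, before much acid has accumulated, so the standard recipe is right.

1. Prepare and autoclave the broth, leaving it at pH 7.4. This supports rapid growth, and a two-hour culture needs no reserve of base.
2. Add hemin to 10 µg/ml and NAD to 2 µg/ml once it has cooled. The organism requires both, and heat destroys NAD.
3. Inoculate from a fresh plate, since old colonies contribute many dead cells.
4. Collect at an OD₆₀₀ of 0.25. Density is a fair guide at this stage because nearly all the cells are alive.
5. Plate dilutions whenever the broth lot changes, to confirm the usual yield. CFU/ml equals colonies multiplied by the dilution factor and divided by the milliliters plated.
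6. Use the cells promptly, so that they are still in exponential growth.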